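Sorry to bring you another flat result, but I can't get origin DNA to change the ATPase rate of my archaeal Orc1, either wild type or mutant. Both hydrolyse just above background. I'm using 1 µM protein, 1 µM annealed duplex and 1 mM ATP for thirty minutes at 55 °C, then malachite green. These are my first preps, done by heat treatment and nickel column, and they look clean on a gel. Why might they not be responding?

My best bet is that your Orc1 is still holding ADP from E. coli. Archaeal Orc1 often retains it through heating and nickel, and exchanges it poorly. Check A260/A280: well above 0.6 suggests nucleotide or nucleic acid. Acid-precipitate a sample, and a 260 nm peak in the supernatant points to nucleotide.

For ADP, try warm incubation with ATP and EDTA, then desalt and restore magnesium. Failing that, wash with 6 M guanidine on nickel and refold. For contaminating DNA, use nuclease and a heparin column.

Turnover may also simply be slow. Try 5 µM protein over two hours, hotter for a hyperthermophile, with matched protein-free blanks. Confirm duplex binding by gel shift too. Origin DNA doesn't stimulate every Orc1, so flat could be the right answer.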